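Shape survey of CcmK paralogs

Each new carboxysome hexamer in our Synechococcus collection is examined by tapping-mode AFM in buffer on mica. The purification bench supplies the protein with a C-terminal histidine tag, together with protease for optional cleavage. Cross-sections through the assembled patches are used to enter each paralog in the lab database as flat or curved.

A rushed survey can mislabel a curved paralog as flat, because forcing cleaved protein onto mica with magnesium and heavy loading can suppress bending.

1. Omit the protease. The intact tag provides a flexible anchor that probably lets patches curl.
2. Deposit 50–100 ng in magnesium-free phosphate at pH 6.5, lowering this to 6.0 if necessary. Protonated histidines attract mica.
3. Profile isolated patches, checking for the slight extra height expected from anchoring.
4. Record shapes as observed on mica, since their relevance inside cells is unproven.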